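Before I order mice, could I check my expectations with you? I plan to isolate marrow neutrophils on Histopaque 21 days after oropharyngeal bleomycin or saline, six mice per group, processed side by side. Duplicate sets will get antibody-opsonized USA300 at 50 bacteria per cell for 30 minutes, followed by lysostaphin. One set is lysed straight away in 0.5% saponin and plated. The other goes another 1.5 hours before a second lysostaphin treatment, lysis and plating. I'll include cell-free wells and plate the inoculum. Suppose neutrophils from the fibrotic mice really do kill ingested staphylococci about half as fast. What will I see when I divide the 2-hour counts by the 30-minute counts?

Let's follow the bacteria. We offer 50 per neutrophil, some are ingested, and lysostaphin destroys those left outside. Our 30-minute count is therefore uptake minus early killing. Dividing by it largely removes differences in uptake and cell number, leaving the fate of the bacteria still alive inside.

Over the next 90 minutes, those bacteria can die, persist, multiply or escape from a dying neutrophil. Escape matters because the second lysostaphin treatment makes it look like killing, and USA300 at this dose can damage neutrophils. Could unequal cell death distort our comparison? As a rough illustration, if controls leave 25% alive, half the killing rate leaves 50%. To erase that gap, the fibrotic group would have to retain only half as many loaded cells as controls. Some lysis is likely, but it builds over hours, and mouse neutrophils are relatively insensitive to several staphylococcal leukocidins. Such a large difference between side-by-side marrow preparations by two hours is unlikely. Equal losses would lower both ratios by the same factor, and LDH release from spare wells would check this.

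Finally, saponin releases the survivors for plating. Any remaining lysostaphin could kill them at this point, so we wash it out before both lyses. The cell-free wells show whether extracellular clearance worked, although they won't by themselves reveal carryover.

We should therefore see a higher 2-hour to 30-minute ratio in the fibrotic group. With roughly first-order killing and little growth or escape, it will be near the square root of the control ratio, such as 0.50 against 0.25, or 0.71 against 0.50. The gap will be smaller if control killing is weak, and we should call the ratio net intracellular survival, but your expectation and design are sound.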